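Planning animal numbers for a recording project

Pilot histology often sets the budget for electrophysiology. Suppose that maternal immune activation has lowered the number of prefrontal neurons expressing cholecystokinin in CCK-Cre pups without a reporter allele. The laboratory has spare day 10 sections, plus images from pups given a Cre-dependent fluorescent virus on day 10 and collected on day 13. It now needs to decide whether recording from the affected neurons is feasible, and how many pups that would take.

The budget depends chiefly on whether affected neurons still contain Cre at injection. Assuming that Cre disappears with cholecystokinin would predict no usable cells. Yet Cre protein may outlast transcription, or be supplied by transcription too weak to detect, leaving recently silenced neurons open to labeling.

First, establish baseline specificity as the proportion of Cre-positive cells expressing cholecystokinin in day 10 controls.

Second, and most important, stain both groups at that age for Cre protein, pairing it with the peptide in one series and the transcript in another. Calculate the marker-negative proportion of Cre-positive cells per animal. An increase after treatment, without a change in total Cre counts, supports going ahead. Repeat at neighboring ages to find the window.

Third, use a herpes simplex vector, since AAV is usually too slow for a three-day interval.

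Fourth, count all fluorescent neurons before classifying their marker and transmitter status. They represent transduced cells with enough Cre between injection and collection, whenever the marker was lost.

Fifth, assess leak in Cre-negative animals, and death by apoptosis staining and neuron totals. Divide the treatment-related excess of labeled, marker-negative cells by labeling efficiency. If the answer falls short of the local decline in marker-positive cells, recordings may represent only part of the affected population.

Finally, let q be the marker-negative fraction of labeled cells in treated pups, and r the number of cells recorded and identified per pup. Obtaining n marker-negative recordings takes about n/(q × r) pups. Allow extra for baseline mismatch, since some such cells also occur in controls, and for replication across litters.

Support for retention is limited to small neonatal samples, and nobody knows how long it lasts. Where staining finds no retained Cre, budget for earlier injection or permanent lineage labeling.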